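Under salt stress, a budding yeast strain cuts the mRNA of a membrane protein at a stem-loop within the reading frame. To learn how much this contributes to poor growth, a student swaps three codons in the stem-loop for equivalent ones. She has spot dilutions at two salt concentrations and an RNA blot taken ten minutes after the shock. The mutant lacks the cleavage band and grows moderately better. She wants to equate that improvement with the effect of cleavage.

Taken at face value, the improvement could give cleavage too little credit. To see why, follow the transcripts that survive.

Suppose a fraction p escapes native splicing-related loss and a fraction q of those escapes the nuclease. Wild-type survival is pq. Blocking the nuclease should raise this to p, a gain of p(1 − q). But if the replacement codons form a splice acceptor reachable from an upstream donor, only a fraction r escapes the new route into spliceosome-mediated decay. Survival becomes pr, and the gain shrinks to p(r − q). The cleavage band disappears whatever the value of r. Where more intact message means better growth, rescue shrinks too.

Each check follows from that expression.

Because r depends on an acceptor, examine the changed codons in context for a pyrimidine followed by adenine and guanine, especially after a pyrimidine-rich tract and branch point. Avoid such codons.

Because a different lesion is unlikely to make the same acceptor, build a short in-frame deletion at the loop. With cutting abolished and the protein functional, it should represent p.

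Because splicing needs a donor, disabling that donor returns r to one. Compare the donor mutation alone and combined with each allele, since it also affects native splicing and possibly nuclear retention. Added splicing is indicated when the codon swap rescues less than the deletion, the double mutant matches the deletion, and the donor change alone does little.

Because diversion leaves a junction, amplify cDNA with primers outside the donor, edit and native acceptors, ideally in a nuclear exosome mutant, and sequence unfamiliar products.

Because these fractions vary, follow intact RNA and both pathways' intermediates across doses and times. Splicing-mediated decay may be paused at ten minutes and resume within an hour, and severe stress may require blocking both routes.

Finally, measure growth rates using the allele with no new junctions. The algebra gives only a direction of bias, and experimental support is limited to one gene.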